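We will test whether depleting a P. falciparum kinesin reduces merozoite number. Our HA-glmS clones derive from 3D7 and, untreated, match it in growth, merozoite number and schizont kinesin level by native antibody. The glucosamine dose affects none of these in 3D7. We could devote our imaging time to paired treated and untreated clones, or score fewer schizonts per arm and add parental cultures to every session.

Review: The first option uses an edited line as its standard. That misleads when the edit has moved the resting level, since a knockdown from an inflated start may only remove a surplus. HA-glmS insertion can do this, but the error requires a gap between untreated clones and parent. Here an antibody that recognises both shows no gap at the relevant stage, and the parent is indifferent to treatment. A fraction of the untreated level is therefore the same fraction of wild type. Take the first option, and compare stage-matched pairs within each clone over three biological replicates.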